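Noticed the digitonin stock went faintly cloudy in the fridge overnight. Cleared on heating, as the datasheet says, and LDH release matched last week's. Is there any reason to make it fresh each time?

No, keep using it. Digitonin commonly comes out of aqueous solution in the cold, and yours redissolved as the datasheet describes and gave the same LDH release.

Warm it until clear, let it cool, and mix before making that day's working dilution. If reheating becomes a nuisance, freeze single-use aliquots at minus 20 °C. Replace the stock if it no longer clears or LDH release starts to drift, and repeat your titration when you change powder lots, since potency varies between them.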